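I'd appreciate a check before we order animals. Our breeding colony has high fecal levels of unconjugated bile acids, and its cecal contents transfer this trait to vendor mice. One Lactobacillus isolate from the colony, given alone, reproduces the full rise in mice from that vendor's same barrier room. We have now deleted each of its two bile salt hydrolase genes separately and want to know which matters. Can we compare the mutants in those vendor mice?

Yes, order them. Recipients become a concern when only whole microbiota has worked in them, since a lone strain may lack its partners there. Then you would screen in your own colony after abolishing the trait with an antibiotic. But your parent isolate already gives the full effect by itself in these vendor mice, so they supply whatever it needs. Randomize cages to saline, the parent or either mutant, keep your established dosing, and compare bile acids. Measure colonization too, so that poor growth is not mistaken for lost activity.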